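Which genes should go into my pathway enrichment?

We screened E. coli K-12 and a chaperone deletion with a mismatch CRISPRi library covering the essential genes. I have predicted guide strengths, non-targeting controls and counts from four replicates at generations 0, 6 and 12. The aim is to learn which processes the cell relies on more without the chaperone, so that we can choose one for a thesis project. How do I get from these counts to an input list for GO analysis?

Most people would fit fitness against guide strength and submit the genes with the largest area between the strains' curves. That can drop the very pathway you want. If its genes already tolerate little knockdown, both curves lie near the floor, and extra sensitivity shows only with the weakest guides. A gap of 1 over a tenth of the range averages just 0.1. Genes in a pathway often share this behavior, so the omissions can bias enrichment. Build the list from two scores.

1. Calculate log2 fold changes relative to non-targeting guides at matched generations, and scale strength s from 0 to 1.

2. Fit f(s) = B/(1 + exp(−H(s − M))) per gene and strain, where B is the plateau, H the steepness and M the midpoint. Permit negative M, leave f(0) unconstrained, and retain flat, heavily depleted genes.

3. Calculate D(s) = f_deletion(s) − f_parent(s). Record both its mean and D(0) for every gene. Without guides near zero, use the lowest strength covered in both strains.

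4. Get 95% intervals from posterior draws or a paired bootstrap that includes replicate variation. Either interval excluding zero makes a candidate. For false discovery control, adjust both sets of tests together.

5. Take the union, recording direction and detecting score. This matters most: a D(0) hit never has to pass an area cutoff.

6. Plot each measure strain against strain. Judge hits against any overall shift, but be aware that removing it could erase a real effect shared by sensitive genes.

7. Confirm that several weak guides with counts above the detection limit support each D(0) hit. If all guides saturate in both strains, try generation 6 or mark the gene unresolved.

Submit the negative-scoring hits, with the genes you could assess as background. Evidence on how many real hits the second score adds is thin, so retest key genes with weak, strong and non-targeting guides before committing a thesis. The weak guide should separate the strains, while the strong one impairs both.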